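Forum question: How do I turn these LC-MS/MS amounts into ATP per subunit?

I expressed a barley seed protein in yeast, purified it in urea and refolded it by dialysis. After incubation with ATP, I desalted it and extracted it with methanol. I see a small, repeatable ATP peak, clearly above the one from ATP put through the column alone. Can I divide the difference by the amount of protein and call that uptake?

Best answer: First extract some protein that you never gave ATP. Yeast is full of ATP and ADP, and a protein can keep some through urea and dialysis. Your column blank contains no protein, so anything inherited from the yeast is currently counted as uptake.

Split one batch into tubes with and without ATP, alongside ATP alone and buffer alone. Desalt replicates identically, measure recovered protein, and extract in 80% methanol with labeled internal standards. Calibrate in a nucleotide-free matrix, and inject solvent ahead of the ATP-free samples.

Working in moles, subtract ATP alone from the treated protein and buffer alone from the untreated protein. Divide each difference by that tube's recovered subunits. These are your total and baseline occupancies, and total minus baseline is the net gain. Report all three for both nucleotides, and claim uptake only if the gain exceeds replicate uncertainty. Desalting losses make the occupancies lower bounds.

Evidence for such retention is limited and points to traces, but a trace could explain much of a small peak. Your untreated tube will tell you.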